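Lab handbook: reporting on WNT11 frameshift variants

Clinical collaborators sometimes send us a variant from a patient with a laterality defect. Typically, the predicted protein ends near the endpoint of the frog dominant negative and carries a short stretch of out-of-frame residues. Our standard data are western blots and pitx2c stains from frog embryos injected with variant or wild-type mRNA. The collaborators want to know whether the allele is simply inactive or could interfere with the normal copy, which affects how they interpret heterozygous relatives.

Compare the variant with several neighboring human truncations before assigning a mechanism. Resemblance to the frog reagent is insufficient, because the same 12-residue shortening raises human potency and lowers frog potency.

1. Build tail-deleted and tail-corrected versions, plus clean stops after 271 and 283. These separate length from composition. Correction alone can mislead, since a native, cysteine-retaining end may still be weak.
2. Inject siblings dorsally with equal mRNA doses, including wild type and the frog inhibitor, so that effects are comparable.
3. Blot a common epitope and compare loading-normalized bands with wild type, because scarcity may explain inactivity.
4. Tally left, right, bilateral and absent pitx2c individually. Inhibition increases absence, whereas excess activity mainly gives bilateral staining.
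5. Confirm abundant, inhibitory candidates through organizer nodal1 after plasmid delivery, ideally with rescue to support specificity. Size groups from their own pilots so that weak effects are not missed.
6. Base the report on the patient's exact protein, using its neighbors as explanation. Evidence is sparse, and frog overexpression cannot establish carrier risk.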